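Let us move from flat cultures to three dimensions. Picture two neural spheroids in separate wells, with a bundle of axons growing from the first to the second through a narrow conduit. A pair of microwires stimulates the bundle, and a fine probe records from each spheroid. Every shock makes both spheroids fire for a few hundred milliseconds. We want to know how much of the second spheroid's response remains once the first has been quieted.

The hurried answer could be "almost none," and it could be entirely an artifact. You put tetrodotoxin in the first well, the response collapses, and you conclude that the first spheroid's bursts were essential. But you may have anesthetized the very cable you were shocking. A calculated counterflow offers no guarantee in a crowded conduit. Nor does normal spontaneous firing in the second spheroid, which can carry on without that cable.

So aim at the synapses. CPP and CNQX block the glutamate receptors through which backward spikes start a burst, and axons exposed to them still conduct.

Begin by recording spontaneous and evoked activity without drugs. A starting train is 200 biphasic pulses, 3 seconds apart, at ±800 mV and 260 µs per phase, though your wires may need different settings. Run a medium-only exchange as your control. Then give the first well 50 µM of each antagonist. Keep the second well's surface about 2 mm higher. Pressure is density times gravity times height difference, about 10 Pa per millimeter, so compare levels rather than volumes. Ignore the first 20 minutes after any handling.

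Now stimulate again, and tally spikes per electrode from 10 to 300 ms in both spheroids. The first should stop answering while the second continues. That check is essential, because the evidence comes from one design using flat cultures. If the second weakens, look for escaping antagonist. Examine the first for surviving activity too, since intrinsic firing, antidromic spikes and drive from other transmitters are spared.

Expect some change downstream, perhaps an earlier peak and slightly weaker, more frequent large bursts. Sort bursts by size, or you may average that away. Finally, remember that you are watching a recurrent network. To claim a monosynaptic connection, you need early, time-locked spikes that disappear when you block the second spheroid's receptors.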